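A hasty reader, seeing that a tagged protein fragment does nothing, would declare the fragment useless. But a peptide of about twenty residues, left by an early stop codon, can apparently retain full activity until a small tag is added, possibly spoiling its folding or binding. More generally, something attached for convenience can remove the very activity being measured.

**Exercise**

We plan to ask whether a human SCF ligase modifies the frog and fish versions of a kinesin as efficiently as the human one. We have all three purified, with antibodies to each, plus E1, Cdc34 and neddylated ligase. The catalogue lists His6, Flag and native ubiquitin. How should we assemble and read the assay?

**Solution**

Two of those products would substitute an extended molecule for the real one, as in the peptide experiment. Here, however, the extension sits on a shared reagent, which makes it look impartial. In fact, His6-ubiquitin can serve one substrate well and another badly, by an unknown mechanism. If the fish protein happened to be sensitive, we would wrongly infer that recognition is poorly conserved.

Order native ubiquitin, since Flag isn't proven harmless for these proteins either. Combine 75 µM with 0.2 µM kinesin, 170 nM E1, 0.25 µM Cdc34, 50 nM ligase and 5 mM Mg-ATP at 30°C. Blot a time course for each kinesin, and compare initial ligase-dependent loss of the unmodified band.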